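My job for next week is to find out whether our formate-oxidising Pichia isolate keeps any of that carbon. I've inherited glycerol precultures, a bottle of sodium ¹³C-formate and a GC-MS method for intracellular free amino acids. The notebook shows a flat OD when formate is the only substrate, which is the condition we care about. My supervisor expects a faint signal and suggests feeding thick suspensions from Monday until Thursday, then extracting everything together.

The harvest time matters most. Waiting until Thursday assumes that label only accumulates, but free amino acids turn over. These cells get a single NADH per formate and must spend ATP and reductant to assimilate it. They will probably starve despite feeding, leaving unlabelled biomass carbon to dilute the pools. By Thursday a faint signal could have faded nearly everywhere except methionine. I'll make Tuesday, at about 24 hours, the main harvest.

1. I'll wash the cells and set up replicate dense suspensions with 30 mM labelled formate, plus matching ones with ordinary formate.

2. Every 5 to 12 hours I'll measure what remains and restore 30 mM. Consumption equals (concentration after the previous feed − current concentration)/(elapsed time × cell density). If it drops steeply before 24 hours, I'll harvest right then.

3. I'll take additional samples at 2 hours, to locate entry points, and on Thursday, to look for decline.

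4. I'll quench each sample in 60% methanol at about −27 °C, filter quickly, and extract in hot 75% ethanol.

5. I'll correct peak areas for natural isotopes in everything except the metabolite's own carbons, then divide each isotopologue's area by their total.

6. I'll keep only fragments whose controls agree with the theoretical distribution within 5%. Labelling is the control's M+0 fraction minus the labelled sample's, and it must exceed both the measured control error and the scatter between replicates.

7. I'll inspect serine and methionine first. Label in fragments missing the carboxyl carbon supports direct incorporation, whereas label confined to that carbon might be recaptured ¹³CO₂.

I should tell my supervisor that the basis for 24 hours is slim, that starvation is an inference, and that a different preculture could move the peak. Comparing Tuesday with Thursday will tell us the loss in our isolate. I wouldn't assume the same decline in protein-bound amino acids, growing cells or cells with a second fuel.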